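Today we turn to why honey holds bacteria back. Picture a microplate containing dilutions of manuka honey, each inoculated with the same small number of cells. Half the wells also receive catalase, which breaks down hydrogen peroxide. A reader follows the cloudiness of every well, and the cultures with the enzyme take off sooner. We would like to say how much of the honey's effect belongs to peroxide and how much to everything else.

It is tempting to award that whole rescue to peroxide. But manuka contains methylglyoxal, and catalase can weaken its effect too, so you may award too much. Run artificial honey with the same methylglyoxal content, with and without catalase. Compare growth delays over 24 hours, because dilute manuka mainly prolongs lag and the cultures usually catch up. Only when catalase recovers more hours in real honey than in the imitation, beyond replicate error, have you evidence for peroxide. The size of this effect is not well established, so measure it each time.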